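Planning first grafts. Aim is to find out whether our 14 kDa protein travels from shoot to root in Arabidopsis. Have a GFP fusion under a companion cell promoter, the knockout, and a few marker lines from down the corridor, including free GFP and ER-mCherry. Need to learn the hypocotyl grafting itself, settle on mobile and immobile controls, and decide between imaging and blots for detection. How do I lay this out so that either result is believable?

I'd graft fusion-expressing shoots onto knockout roots, use imaging as the main readout, and confirm by blot that what arrives is full length. Alongside, graft free GFP shoots as the mobile control and ER-mCherry shoots as a provisional immobile one, checking that both use a companion cell promoter. Include knockout self-grafts for background and fusion self-grafts to show detectability. Best of all, eventually cross a verified immobile marker into the fusion line so each graft carries its own control.

Check the ER-mCherry line first, because these constructs can also yield some free mCherry, which moves through plasmodesmata and might reach the root. Expose for the dim cells beside the companion cells: ER signal rings a dark nucleus, whereas free protein fills it. If you see filled nuclei, use ER-targeted CFP or a bulky reporter such as nuclear triple mCherry instead. Anti-GFP also detects CFP, so keep that in separate grafts.

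Practise on the free GFP line, since green root tips confirm phloem reconnection. Grow seedlings vertically on half-strength MS for five to seven days in short days. On damp membrane over wet filter paper, remove one cotyledon, cut squarely across the upper hypocotyl with a fresh blade and butt the halves together. Keep them barely moist, as excess water is a common cause of failure. Seal the plates, leave them upright for about a week, then transfer to agar. Make 30 to 40 per combination, aiming for ten good ones, and repeat on separate days.

Discard any graft with adventitious roots from the scion, as these are your main source of false positives. At about two weeks, image root tips and mature root with fixed settings. For blots, pool roots from ten to twenty grafts, cut well below the junction, and probe with anti-GFP beside a dilution series of shoot extract. Enrich on GFP affinity beads if the signal is weak. Run RT-PCR on roots too, because the transcript could be what travels.

A positive needs intact fusion in the root, with no ER-patterned signal from the control, although faint diffuse red alone needn't mean a bad graft. Many soluble companion cell proteins enter the phloem nonspecifically, so claiming function takes more, such as rescue of a knockout root phenotype, ideally with the native promoter. A negative needs free GFP to have moved and the fusion to be well expressed. Even then, GFP takes your protein to about 41 kDa, so before calling it immobile, test wild-type shoots on knockout roots with an antibody or targeted mass spectrometry.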